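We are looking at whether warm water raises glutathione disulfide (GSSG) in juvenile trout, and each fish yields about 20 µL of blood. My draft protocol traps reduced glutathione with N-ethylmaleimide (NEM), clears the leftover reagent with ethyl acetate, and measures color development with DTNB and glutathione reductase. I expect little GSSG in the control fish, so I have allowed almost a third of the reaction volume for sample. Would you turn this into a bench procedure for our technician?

Replace the ethyl acetate with three five-volume washes of 1-octanol. With so much sample in the reaction, ethyl acetate can wipe out most of the rate, probably by dissolving in the extract and inhibiting the enzyme. Chloroform sacrifices over half and dichloromethane about half. Nearly insoluble octanol retains around 95%. No calibration can give back lost signal.

Give your technician these instructions:

1. Mix fresh blood immediately with nine volumes of hypotonic buffer containing 2–2.5 mM NEM. Longer exposure slowly alters GSSG, so move on after two minutes.
2. Bring the lysate to 1.5–2% trichloroacetic acid and pellet the protein.
3. Combine 150 µL of supernatant with 750 µL of octanol, shake for two minutes, and centrifuge for 30 seconds at 10,000 × g. Keep the **bottom** layer.
4. Wash that layer twice more with fresh octanol. Each pass takes out about four fifths of the remaining NEM, itself a reductase inhibitor. There is no drying step.
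5. Transfer it into 350 µL of 0.2 M phosphate, pH 7.4, plus 5 µL of 2 M Tris base, having verified the resulting pH with a dummy extract.
6. Supply DTNB and NADPH at 0.15 mM each, then reductase at 0.2 U/mL final. Follow absorbance at 412 nm for two minutes, with all solutions at the same temperature.
7. Calculate GSSG as (sample slope − blank slope) ÷ calibration slope, using standards taken through every step. Apply the dilution factor or express it per unit of hemoglobin.

Support for this procedure is narrow and comes from human blood, so establish spike recovery and precision in trout first. Also run a processed standard beside an untreated one. If it is much slower, locate the cause by trying acid, then acid with octanol, then both with NEM. Your lowest standard should reach three times the blank rate, and each new enzyme lot needs a linearity check.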